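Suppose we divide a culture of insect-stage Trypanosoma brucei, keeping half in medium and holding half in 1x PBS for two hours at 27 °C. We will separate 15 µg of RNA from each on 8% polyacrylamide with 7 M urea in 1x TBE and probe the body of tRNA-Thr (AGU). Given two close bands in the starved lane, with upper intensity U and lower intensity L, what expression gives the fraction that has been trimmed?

A body probe detects molecules with or without the 3′ CCA tail. Each band's intensity therefore reflects how many molecules it holds, but says nothing about their ends. The fraction we want, trimmed/(trimmed + intact) with halves excluded, is either U/(U + L) or L/(U + L).

Choosing the second assumes that shorter RNA runs faster. Here that assumption fails: tailless tRNA-Thr is three nucleotides shorter and runs above the intact form, most plausibly as a direct result of losing the tail. Since the two expressions sum to one, the wrong choice reports the intact fraction as trimmed.

We therefore want a test that depends on the end. Mild alkali removes attached amino acids, and a splint requiring complete CCA then lets an adapter ligate only to tailed molecules. Comparing ligated and unligated lanes is thus the natural first attempt, as the band that shifts carries the tail. An ambiguous result calls for checking ligation efficiency and sequencing the excised bands.

Confirm that the upper band survives deacylation and fails to bind leader and trailer probes, then use U/(U + L).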